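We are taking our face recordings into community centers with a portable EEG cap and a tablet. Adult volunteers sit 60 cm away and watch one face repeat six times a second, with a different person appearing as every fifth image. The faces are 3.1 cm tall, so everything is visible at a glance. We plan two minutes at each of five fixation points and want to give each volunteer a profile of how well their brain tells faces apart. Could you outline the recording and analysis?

At 60 cm, your faces span only 3°. The identity response is much weaker at that size, and a tablet will not change this. With two minutes per condition, expect only about one adult in seven to be significant at all five points. Nor can you count on small faces to erase fixation differences.

1. Enlarge the faces first, because this matters most. Height = 2 × distance × tan(angle/2), so 6.7° requires just over 7 cm. Detection plateaus there, and amplitude gains little beyond about 9 cm.
2. Forecast your yield as p^k, for detection rate p and k conditions. Taking p = 0.85 and k = 5 gives a conservative 44% significant throughout. Roughly two thirds is more likely.
3. Record with fixation on each eye, just below the nasion (the top of the nose bridge), on the nose and on the mouth. If a visit allows only one position, just below the nasion is a reasonable compromise, although evidence for its advantage is thin.
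4. Choose harmonics of the 1.2 Hz identity change from the group spectrum, leaving out multiples of 6 Hz. For each volunteer and position, sum segments centered on those harmonics and pool occipitotemporal electrodes.
5. Calculate z = (target amplitude − noise mean)/noise SD using about 20 neighboring bins, without the adjacent and two most extreme ones. Require z > 1.64. The 6 Hz peak confirms visual synchronization only, since it survives even with undersized faces.
6. Compare positions only if most volunteers pass everywhere. Flag a preference when baseline-corrected amplitude exceeds that person's median by 2.5 scaled median absolute deviations, and confirm it in another recording.

These expectations are approximate and apply to young adults, so pilot your cap with your own volunteers before issuing profiles.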